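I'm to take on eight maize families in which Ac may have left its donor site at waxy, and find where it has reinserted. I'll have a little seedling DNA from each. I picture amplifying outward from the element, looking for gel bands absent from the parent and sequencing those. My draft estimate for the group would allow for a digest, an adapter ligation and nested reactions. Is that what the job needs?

That quick estimate would charge us for steps and oligos we don't need. Even amid maize's repeats, a briefly used degenerate primer gives true Ac junction bands without ligation or nesting.

So my order shrinks to an outward Ac primer that anneals at 72°C, a few walkers, and a primer matching the 19-base 5' tail they all share. After its tail, each walker has ten degenerate bases and then a six-base palindrome.

Taking one walker at a time, I'll use 0.3 µM with 0.2 µM Ac primer and 30 ng DNA. The program is 20 linear cycles with annealing at 72°C, followed by two at 58°C. Next comes a 20-fold dilution into 0.4 µM tail primer and 25 cycles annealing and extending at 70°C.

My first run will include each primer on its own, carried through reamplification. If those lanes are blank or faintly smeared, I'll clone a few bands from the paired reaction and check that the reads pass from primer through Ac's end into flanking DNA. With that confirmed, I'll run all eight families beside the parent.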